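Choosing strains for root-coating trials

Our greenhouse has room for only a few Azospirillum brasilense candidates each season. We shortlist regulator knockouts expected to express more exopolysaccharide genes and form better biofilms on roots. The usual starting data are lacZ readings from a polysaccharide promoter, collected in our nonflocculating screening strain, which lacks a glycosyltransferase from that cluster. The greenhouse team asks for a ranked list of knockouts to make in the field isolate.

A ranking copied from the screen could spend the season on a knockout that does almost nothing in the field isolate. The missing glycosyltransferase can change a regulator's influence on the promoter, even though every screened strain shares the deletion.

1. For each candidate, assemble the field isolate, its regulator knockout, its glycosyltransferase knockout and the double knockout, all with one reporter. **Rank on the first two**, because the strains going onto roots will make polysaccharide.

2. Culture the set together, with biological replicates, under conditions that produce biofilm. An effect in standing cultures can be absent from shaken ones.

3. Homogenize each complete culture and verify that separate aliquots agree, since flocs bias both sampling and density. Compute Miller units as 1000 × (A420 − 1.75 × A550) / (reaction minutes × milliliters assayed × OD600). When flocs resist dispersal, lyse thoroughly and use total protein in the assayed lysate for the whole set, so that all values share a scale.

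4. Tabulate fold change and absolute difference in both backgrounds, because a large ratio can hide a trivial gain. Use the interaction term from a two-way ANOVA on log activity to test for unequal fold changes.

5. Where backgrounds agree, allow the screening strain for further assays of that regulator in those conditions. Where only the screening background responds, construct the strains afresh to exclude secondary mutations. Record a repeatable discrepancy as background dependent and give it no credit in the ranking.

6. Before dropping a candidate with little effect in the intact pair, check other matrix components by deletion and reporter. It might improve biofilm through another locus while still requiring this polysaccharide.

7. Send the ranking with the intact-pair values, noting that root coating itself remains to be tested.

This precaution rests on little evidence, and neither the size nor the direction of a discrepancy is predictable. No correction factor can replace step 1.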